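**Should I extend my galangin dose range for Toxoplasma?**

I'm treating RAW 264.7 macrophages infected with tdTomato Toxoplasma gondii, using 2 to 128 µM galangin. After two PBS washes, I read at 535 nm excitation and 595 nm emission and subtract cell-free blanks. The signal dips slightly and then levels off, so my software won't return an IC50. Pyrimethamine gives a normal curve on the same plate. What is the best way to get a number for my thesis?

The usual move is to raise the dose and keep subtracting blanks, but more galangin can mean more light. Flavonol aglycones can produce red background in macrophages at tens of micromolar, probably from compound retained by the cells. Washing may leave it behind, and cell-free blanks miss it. It looks like parasite survival and can flatten a real response, so get your IC50 by counting.

1. Run an untreated time course. Choose an endpoint before the signal declines or the parasites burst their host cells.
2. Infect and treat chamber slides alongside a new plate. Include uninfected macrophages at every galangin concentration on the plate.
3. Fix the slides, stain with Giemsa, and count intracellular tachyzoites in 200–500 macrophages per culture under oil immersion.
4. Calculate an infection index as percentage of cells infected × mean parasites per infected cell. Inhibition is 100 × (1 − treated index/vehicle index). Nonlinear regression against concentration gives the IC50 for your thesis.
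5. Wash and read the plate. Flag any dose where uninfected background exceeds vehicle variation, or where infected wells get brighter as the dose increases.
6. For unflagged doses, use background-corrected readings to calculate 100 × (1 − treated signal/vehicle signal). Fit these only if they bracket 50%. Otherwise, just report inhibition at each one.
7. Confirm that pyrimethamine gives similar answers by both readouts. That validates the reporter, but cannot clear galangin. Neither can a good result on parasites without host cells.
8. Measure macrophage toxicity over the same exposure and report CC50/IC50. Galangin can harm macrophages at these doses, and a ratio around 1 or lower means parasite loss may reflect host damage.

The evidence for this interference is limited and comes from Leishmania cultures, so use step 5 to find your own cutoff. Subtracting dose-matched cell blanks might help, but trust that correction only once it agrees with your counts.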